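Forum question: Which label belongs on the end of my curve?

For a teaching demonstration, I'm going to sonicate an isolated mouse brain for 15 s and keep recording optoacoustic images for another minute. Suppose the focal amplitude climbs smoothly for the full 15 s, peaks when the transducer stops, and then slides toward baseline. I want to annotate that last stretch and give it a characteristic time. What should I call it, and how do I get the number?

Best answer: Call it cooling, and measure its time course from switch-off. Subtract the baseline, take the excess amplitude at the moment the transducer stops, and find how long that excess takes to halve. Report this as the signal's half-decay time. Optoacoustic amplitude depends on temperature, so it sinks as heat spreads away from a focus that is no longer being driven.

A decline needs a different reading when it begins while ultrasound is still being delivered. That happens in the lesion core during ablation of ex vivo mouse brain imaged at 780 nm, and it can make the strongest gain a poor guide to the core. Findings vary among laboratories, so anyone locating lesions that way should first compare traces with histology.

In the curve you describe, the climb lasts for the whole exposure and the decline starts only after heating ends. This doesn't prove the tissue is unharmed, which would take histology, but your annotation makes no claim about damage. Go ahead and label that stretch as cooling.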